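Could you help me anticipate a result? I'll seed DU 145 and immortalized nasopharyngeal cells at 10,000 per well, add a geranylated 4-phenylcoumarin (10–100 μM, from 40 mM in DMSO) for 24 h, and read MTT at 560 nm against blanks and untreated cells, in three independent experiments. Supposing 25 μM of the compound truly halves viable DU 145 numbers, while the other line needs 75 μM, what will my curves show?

From the cells' side, the first change is the arrival of compound and solvent together, followed by a day in both. Since your reference wells are untreated, any DMSO effect will be credited to the coumarin. However, your 40 mM stock gives only 0.06% DMSO at 25 μM, 0.19% at 75 μM and 0.25% at 100 μM. Substantial losses over 24 hours generally need around 1% or more. Even a 5% solvent effect at 75 μM would only move a reading of 50% to about 47%, leaving your threefold separation intact. A 0.25% vehicle well would document this cheaply.

Over the following minutes to hours, the lipophilic coumarin enters membranes, and sensitive cells stop dividing or die. When MTT arrives, the survivors report their reducing activity, so stressed cells could each make somewhat less formazan and shift the apparent midpoint downwards. To erase the selectivity, though, this would have to distort one line's potency about threefold relative to the other's, and nothing here points to that. Meanwhile, 10,000 cells in a standard 96-well plate should remain within a usable range over this short exposure, so the controls should still be a fair reference.

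You should see two falling curves, with DU 145 crossing 50% of the untreated signal near 25 μM and the nasopharyngeal line crossing near 75 μM, giving a selectivity ratio of about three. At 25 μM the nasopharyngeal cells should retain most of their signal, while at 75–100 μM DU 145 should be well below half. The nasopharyngeal curve will probably not reach its lower plateau by 100 μM, so its fitted IC50 will be the less precise of the two.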